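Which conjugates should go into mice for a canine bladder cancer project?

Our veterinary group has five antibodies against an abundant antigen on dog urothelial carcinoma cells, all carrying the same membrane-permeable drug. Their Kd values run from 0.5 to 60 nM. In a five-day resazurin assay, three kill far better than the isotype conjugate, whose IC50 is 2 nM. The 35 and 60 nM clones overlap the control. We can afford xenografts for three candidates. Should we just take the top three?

Best answer: Give at least one place to a clone that overlaps the control, because it could be your best drug.

Estimate target occupancy as C/(C + Kd), with C set to the isotype IC50. Ignoring avidity, your 60 nM clone occupies 2/62, or about 3%, of its target at a concentration where nonspecific uptake or free drug already halves viability. The cells die before it can show selectivity, so even a generous pass mark could exclude it. In a solid tumor, however, an antibody that lets go readily can travel deeper, while tight binders tend to stick near vessels and clear faster through their target.

I would proceed this way.

1. Confirm internalization and specific cell binding after conjugation, titrating well above each Kd. Reject clones for failing these tests or for poor conjugate quality.
2. Add antigen-negative cells to your resazurin assay, and use it to describe drug sensitivity and background killing.
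3. Fill your three places with a spread of affinities and, if possible, epitopes.
4. Dose mice at equimolar levels with matched drug loading. Include the isotype conjugate to establish target dependence.
5. Lower the dose in roughly threefold steps until the candidates separate, and watch for regrowth for six to seven weeks. High doses can make them all look excellent.
6. Stain tumors for the administered IgG at 24–72 hours, and measure circulating antibody for at least three weeks, since exposure may look identical in the first week.
7. Choose on lasting control at low doses and on tolerability, which will need its own assessment in dogs.

The evidence for favoring moderate affinity is narrow and identifies no ideal Kd. The benefit varies with payload and may disappear with sparse antigens, blood cancers, or drugs lacking bystander activity. Your low-dose groups will show whether it applies to you.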